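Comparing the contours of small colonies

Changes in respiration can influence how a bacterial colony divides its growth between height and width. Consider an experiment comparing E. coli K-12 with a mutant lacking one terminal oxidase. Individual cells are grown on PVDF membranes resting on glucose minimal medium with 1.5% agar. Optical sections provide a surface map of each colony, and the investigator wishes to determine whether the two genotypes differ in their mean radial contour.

The most consequential decision is the genetic background. Although 1.5% agar is commonly regarded as immobilizing, bacteria on an overlying membrane can still propel themselves, plausibly through a surface layer of liquid. Within a day, motile K-12 produces asymmetric colonies that differ from one another. A radial mean represents such colonies poorly.

The remedy is to delete fliC, which encodes flagellin. Construct the oxidase mutant and any reporters in this strain, and compare them with the ΔfliC parent. Its colonies are reproducible and axially symmetric even with the phase-variable genes flu and fimA present. Adhesin and matrix genes should be preserved because they may themselves influence form.

To prepare samples, first mark the parent with a constitutively expressed chromosomal fluorescent protein. Culture each strain in LB for five hours, then transfer at about 1:5,000 to M9 supplemented with 0.5% glucose. Maintain shaking at 37°C for 16–22 hours, rediluting so that OD600 remains under 0.6. Deposit cells by filtration on sterile PVDF of 0.45 µm pore size; 5 mm discs suffice. Select the dilution by microscopic inspection for solitary, well-spaced founders. Without delay, rest each disc, inoculated face upward, on 8 mL of M9 glucose with 1.5% agar in a 35 mm dish, and incubate at 37°C.

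Verify the system by imaging flagellated and ΔfliC colonies after 24 hours. Radial averaging is justified when the perimeter is circular and the profile is independent of direction. Superimpose independent replicates, and examine local gradients, since equal heights and diameters can conceal unequal curvature.

Ages must correspond closely, as growth passes from exponential to linear at approximately 24–32 hours. By then, anoxia prevents fluorophore maturation in much of the interior, so shape is taken from the outer surface.

This practice rests on qualitative evidence from one background, membrane and medium. Drying and alternative membranes are untested substitutes, and new conditions require a fresh pilot. The deletion is unsuitable when motility or the structural role of flagella is under investigation.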